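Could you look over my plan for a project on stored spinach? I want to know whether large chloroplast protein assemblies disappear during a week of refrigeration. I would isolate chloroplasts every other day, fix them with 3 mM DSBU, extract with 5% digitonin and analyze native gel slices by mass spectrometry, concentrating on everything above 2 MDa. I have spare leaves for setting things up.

Slice profiles record only what the detergent releases. In Arabidopsis chloroplasts, digitonin releases less with every increase in DSBU, unless the linker is added after solubilization. There, about 1 mM DSBU followed by the usually shunned 1% SDS tentatively ranks above mild extraction for protein and cross-links at 2–9 MDa. Neither behavior is established for spinach.

Treat chloroplasts from your spare leaves with 1 mM DSBU and split them among 1% SDS, 5% digitonin and 2% dodecyl maltoside. Record masses as apparent, because SDS may slow complexes. Choose whichever gives the most co-migrating subunits and cross-linked peptides in the upper slices.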